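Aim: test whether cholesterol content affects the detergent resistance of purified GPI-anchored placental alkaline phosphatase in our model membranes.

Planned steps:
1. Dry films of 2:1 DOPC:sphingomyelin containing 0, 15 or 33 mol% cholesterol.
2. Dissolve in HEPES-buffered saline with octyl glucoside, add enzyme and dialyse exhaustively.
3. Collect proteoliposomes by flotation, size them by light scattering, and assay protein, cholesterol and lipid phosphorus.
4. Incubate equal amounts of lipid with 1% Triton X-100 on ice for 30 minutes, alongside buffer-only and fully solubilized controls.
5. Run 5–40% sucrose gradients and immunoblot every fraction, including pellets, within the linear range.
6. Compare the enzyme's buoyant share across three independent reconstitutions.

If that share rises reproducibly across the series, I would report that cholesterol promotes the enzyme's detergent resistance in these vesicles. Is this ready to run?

If the buoyant share rose for some reason other than detergent resistance, my first suspect would be unequal reconstitution. Cholesterol dissolves less readily in octyl glucoside than phospholipids do, and it can alter vesicle size and enzyme incorporation. Here, though, flotation removes unincorporated enzyme, and size, protein, cholesterol and phosphorus are all measured afterwards. Substantial differences would be visible before extraction, while exhaustive dialysis and flotation should leave little octyl glucoside behind.

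Next I wonder whether too little Triton could leave vesicles intact. Equal lipid inputs keep the detergent challenge comparable, and 1% Triton is roughly 16 mM, a generous excess at ordinary liposome concentrations. The buffer-only and fully solubilized controls show where membrane-bound and released enzyme run. If cholesterol-rich membranes survive the same challenge better and retain their enzyme, that is the effect being tested.

The gradient could mislead if resistant material were too dense to float, or if the enzyme aggregated. Blotting every fraction, including pellets, would reveal that redistribution. Immunoblotting within the linear range also avoids the distortions an activity assay could suffer from detergent effects or inward-facing enzyme being hidden from substrate.

Sphingomyelin can form a resistant gel phase on ice without cholesterol, so the zero-cholesterol sample may retain some enzyme. That would tend to flatten the trend, making it a poor explanation for a reproducible rise. Cold and Triton can also create or enlarge ordered domains. This would undermine a claim about pre-existing rafts at physiological temperature, but your statement concerns only detergent resistance in these vesicles, which is what the procedure measures. It also requires no direct interaction between cholesterol and the GPI anchor.

I consider the risk of a misleading positive result low, and I am fairly confident this is ready to run as planned. A reproducible rise across the series would support reporting that cholesterol promotes the enzyme's detergent resistance in these vesicles.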